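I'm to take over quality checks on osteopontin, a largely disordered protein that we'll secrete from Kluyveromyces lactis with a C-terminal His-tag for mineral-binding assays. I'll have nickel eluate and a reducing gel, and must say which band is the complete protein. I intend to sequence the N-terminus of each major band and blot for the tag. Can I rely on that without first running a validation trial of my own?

Yes, I can, because those tests read the two ends directly. The shortcuts are what I can't trust. With a yeast-secreted disordered protein, O-linked mannose can slow a fragment until it runs above the whole protein's calculated mass, and tagless pieces can copurify on nickel even in guanidine.

I'll blot reduced eluate for tag and target beside a similar amount of tagged control, and sequence the major bands, including the highest, watching for mixed starts. A band showing only the expected start and carrying the C-terminal tag goes in my records as full length.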